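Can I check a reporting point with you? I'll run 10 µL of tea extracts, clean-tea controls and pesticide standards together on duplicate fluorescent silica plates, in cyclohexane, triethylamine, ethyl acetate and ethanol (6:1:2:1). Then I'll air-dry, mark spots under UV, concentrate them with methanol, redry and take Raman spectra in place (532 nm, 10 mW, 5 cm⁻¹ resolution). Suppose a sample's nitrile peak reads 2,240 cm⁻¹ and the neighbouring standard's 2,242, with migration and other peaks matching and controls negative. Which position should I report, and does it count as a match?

A Raman band's position reflects the vibration of a bond, nudged by its surroundings. A nitrile can hydrogen-bond to silanol groups, so on silica its stretch may sit several wavenumbers or more from its position in the pure crystal. The measured maximum also moves slightly with noise, baseline and how the detector samples the peak. At 5 cm⁻¹ resolution, differences of roughly 1–2 cm⁻¹ between spots of the same compound are unremarkable.

Could the plate or leftover solvent be shifting or hiding something in a way that misleads us? To spoil the comparison, it would have to treat the sample and standard differently, or contribute a band of its own there. Yours sit side by side on the same silica and indicator, and go through the same development, methanol treatment and drying, so any shift is essentially shared. None of your solvents contains a nitrile, and neither they nor the silica have an appreciable band near 2,240 cm⁻¹. Background from the indicator would appear in the controls as well, and you can evidently read the peaks. So that doesn't change the interpretation.

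The identification also rests on more than this one band. Migration agrees, the other peaks agree, and the clean tea shows nothing at that position.

Yes, then, it counts as a match. Report the sample's peak as measured, at 2,240 cm⁻¹, and give the standard's value beside it. You could write: "The sample showed a nitrile band at 2,240 cm⁻¹ (same-plate standard 2,242 cm⁻¹; resolution 5 cm⁻¹). Migration and the remaining Raman bands matched the standard, and clean-tea controls were negative."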